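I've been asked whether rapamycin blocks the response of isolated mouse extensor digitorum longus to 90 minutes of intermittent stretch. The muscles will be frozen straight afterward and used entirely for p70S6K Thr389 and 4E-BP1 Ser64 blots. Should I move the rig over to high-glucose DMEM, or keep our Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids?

A stimulated tissue in a spare medium makes me pause, because a missing supply can hold down production and pass for a failure to respond. That is probably why stretch gives no detectable rise in protein synthesis in this buffer, though it does in DMEM.

But that trap requires an endpoint that the bath holds back. I'm measuring only phosphorylation, which responds to stretch in supplemented buffer, and my conclusion will concern signaling alone.

I'll keep the buffer, at 37 °C under 95% O₂/5% CO₂. I'll run stretched and resting muscles with and without 150 nM rapamycin, and compare each stretched group with its own resting control.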